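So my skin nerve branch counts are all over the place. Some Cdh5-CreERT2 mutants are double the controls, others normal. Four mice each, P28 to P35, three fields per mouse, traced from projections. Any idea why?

My best bet is uneven recombination, though sampling could also produce that spread. I'd check in this order:

- Tamoxifen response varies between pups. Compare deletion with branch count per mouse, ideally measuring the target itself, since reporters can overestimate loss. Include perineurium, the CD31-negative sheath around nerve bundles, which this driver also recombines and which can influence branching.
- Three fields can miss or hit a nerve trunk. If fields disagree within mice, count eight to ten at matched landmarks.
- Projections turn crossings into branches, especially in thicker stacks. Retrace high and normal mutants blind, in 3D, over equal depths, and normalize to nerve length.
- Hair cycle stage alters innervation, so plot counts by age, sex and litter.

Start retracing now, since you have the stacks. If the split survives, use same-age, tamoxifen-treated littermates and aim for about eight per genotype, treating each mouse as one data point. If perineurium expresses your gene, calling the effect endothelial will take a driver that spares those sheaths.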